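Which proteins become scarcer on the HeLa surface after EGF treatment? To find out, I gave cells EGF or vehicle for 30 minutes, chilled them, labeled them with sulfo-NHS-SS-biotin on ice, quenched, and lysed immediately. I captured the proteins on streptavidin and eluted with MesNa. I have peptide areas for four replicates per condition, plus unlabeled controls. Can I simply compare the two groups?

Go ahead with the usual comparison. Filter nonspecific binders using your unlabeled controls, normalize, and test protein differences across replicates with false discovery rate correction.

Leftover surface biotin misleads when cells are labeled, warmed and stripped, and whatever remains is called internalized. Its extent varies among labs and needs checking in those experiments. You labeled after treatment and lysed immediately, so surface biotin is your intended signal, and masking it would erase your measurement. Confirm that replicates agree, and report the decreases as changes in surface abundance.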